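An antibody researcher would naturally assume that an incubation adequate for a human protein also suits its mouse counterpart. Yet an antibody that blocks the human cell-death protein BAK after incubation on ice can need warmth to block mouse BAK. It binds that version more slowly, possibly because a loop must first move aside.

Analysts make a similar assumption when using mild acid to release the lipid from bacterial lipopolysaccharide. The standard hour can leave one strain's material mostly uncut, perhaps owing to different core sugars, although stronger, longer treatment works. The chemistry differs, but in each case a procedure established on one target understates what is possible with another.

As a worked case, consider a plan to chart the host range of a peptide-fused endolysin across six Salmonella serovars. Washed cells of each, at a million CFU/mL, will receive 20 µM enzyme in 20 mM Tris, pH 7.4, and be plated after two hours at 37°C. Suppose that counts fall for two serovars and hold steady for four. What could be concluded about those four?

Several targets are being classified from one treatment, so any that respond only under other conditions will be scored as unresponsive. The buffer corresponds to the ice, and the two-hour exposure to the standard hour in acid. The host range could therefore come out too narrow. Serovars do differ in susceptibility, but this result would show only that four survive this particular exposure.

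A fusion can produce no fall in viable counts in salt-free Tris at pH 7.4, yet kill the same strain in HEPES at that pH or in Tris at 8.0. The reason has not been established, and whether these four would respond must be tested. Expose all six serovars in both buffers, at 20 mM and both pH values. Neutralise and plate at 0, 1, 3, 6 and 12 hours, disregarding conditions in which storage-buffer controls also die. Confirm reductions of at least one log in three independent cultures, and report remaining negatives as no detectable killing under the listed conditions.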